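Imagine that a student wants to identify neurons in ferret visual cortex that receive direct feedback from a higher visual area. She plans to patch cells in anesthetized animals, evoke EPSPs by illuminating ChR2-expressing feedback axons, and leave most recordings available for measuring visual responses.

What is wrong with routinely applying TTX plus 4-AP? It blocks visual responses, and 4-AP may be unnecessary.

What should she try? In living mouse motor cortex, early EPSPs evoked at 20 mW survive 1 mM topical TTX. She should check this in ferrets, confirming spike block and omitting 4-AP only if early EPSPs persist and 100 µM restores no lost ones.

How can she classify further cells? She should find a pre-drug latency cutoff (light onset to 10% of peak) separating survivors from the rest, then use it under identical light, retaining drugs if the groups overlap.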